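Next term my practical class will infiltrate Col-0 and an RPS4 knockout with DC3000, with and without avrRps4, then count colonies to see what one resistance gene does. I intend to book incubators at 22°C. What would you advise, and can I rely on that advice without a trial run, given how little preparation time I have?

Book 24°C too. At 22°C the knockout resists like wild type, partly through SNC1, whereas at 24°C it is fully susceptible and wild type still resists. You can rely on the scoring, which is empty-vector log count minus avrRps4 log count, and on the rule that a null at one temperature doesn't prove a gene dispensable. The shift itself needs a trial, because labs get differing results. Grow and infect your lines at both temperatures beforehand. If it holds, have the class measure at 24°C, with 22°C for comparison.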